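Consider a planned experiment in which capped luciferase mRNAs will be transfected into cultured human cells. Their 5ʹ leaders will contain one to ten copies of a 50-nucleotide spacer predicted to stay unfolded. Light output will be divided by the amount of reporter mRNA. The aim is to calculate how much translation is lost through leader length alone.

Write output per mRNA as Y = f(L) × g(S), where f is the contribution of length L and g is that of sequence S. Comparing two leaders gives

Y(long)/Y(short) = [f(long)/f(short)] × [g(long sequence)/g(short sequence)].

This isolates length only if the second bracket equals one. Low folding does not ensure that, and repeating a spacer multiplies every motif within it. In budding yeast reporters, lengthening unstructured leaders from 50 to 500 nucleotides cuts translation about eightfold or about twofold, depending on design. Human cells need not respond to the same motifs, but any comparable dependence would make a property of this spacer look like a cost of length.

At equal length, f cancels, leaving Y(A)/Y(B) = g(A)/g(B). This supplies the test. Fix the first 50 nucleotides and start codon context throughout, then independently design another unfolded 500-nucleotide leader sharing only those ends, with no upstream start codons.

Equal outputs support a length effect, provided it survives varying any compositional bias the two share. If outputs are unequal, sequence contributes, so redesign the series before estimating f.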